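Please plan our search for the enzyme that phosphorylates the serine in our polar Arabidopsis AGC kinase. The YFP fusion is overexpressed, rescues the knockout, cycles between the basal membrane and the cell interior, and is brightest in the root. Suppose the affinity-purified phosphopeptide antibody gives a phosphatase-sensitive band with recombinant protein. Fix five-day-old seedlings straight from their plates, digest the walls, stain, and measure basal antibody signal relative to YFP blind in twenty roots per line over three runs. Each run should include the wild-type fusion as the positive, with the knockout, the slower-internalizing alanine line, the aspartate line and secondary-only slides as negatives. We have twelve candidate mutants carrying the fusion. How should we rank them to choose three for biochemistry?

The obvious ranking puts the mutants with the lowest basal antibody-to-YFP ratio first, but that requires a measurable wild-type signal to lose. The alanine line internalizes slowly, which suggests to me that phosphorylation helps the kinase leave the membrane. If so, the phosphorylated form may depart almost as soon as it is made, then be diluted in the cytoplasm or dephosphorylated before returning. Bright basal YFP could be almost entirely unphosphorylated protein. I cannot be sure of that, but it puts my positive control at real risk of looking like the negatives.

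The recombinant band does not settle this, because it shows recognition of phosphorylated protein on a blot and says nothing about occupancy in a fixed root. Overexpression helps only if a reasonable fraction carries the phosphate. I worry less about the fusion being defective, since it rescues, or about cross-reaction, which the knockout and alanine lines should expose. Dividing by YFP handles moderate expression differences, while blinding and replication handle scoring noise. None of these creates a missing signal, and I could spend three runs ranking background. Worse, a mutant that retains more YFP at the membrane would score low simply through its larger denominator.

The alanine line does offer a usable prediction, though. Losing the responsible enzyme should slow internalization of the wild-type fusion, and I can watch that without the antibody. General trafficking defects could mimic it, and redundancy could hide a true candidate, but biochemistry is there to test whether the effect is direct.

I will hold the full staining screen and first stain wild-type and alanine roots with and without a brief calyculin A treatment, keeping phosphatase inhibitors in the fixative. If a condition clearly separates them, I will use it throughout and take the three mutants with the most reproducible loss of specific signal. If neither does, I will choose the three whose YFP internalization after brefeldin A most resembles the alanine line.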